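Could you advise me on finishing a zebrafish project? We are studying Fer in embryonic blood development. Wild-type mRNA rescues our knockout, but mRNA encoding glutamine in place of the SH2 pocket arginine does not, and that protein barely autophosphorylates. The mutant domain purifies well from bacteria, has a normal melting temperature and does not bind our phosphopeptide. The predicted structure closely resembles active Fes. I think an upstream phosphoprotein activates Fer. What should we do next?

Before hunting for that phosphoprotein, find out whether your mutation changed more than binding. In Fes-like kinases, the SH2 domain supports activity through direct contact with the catalytic domain. Removing the arginine can perturb that surface even in an empty domain with a normal melting temperature. I know of evidence only for one Fes substitution, so yours could go either way.

Begin with your active-state prediction and write down the SH2 residues facing the kinase.

Put most of your effort into the next experiment. Grow both SH2 domains in ¹⁵N medium, dialyse them against the same buffer, and take ¹H-¹⁵N HSQC spectra at equal concentration and temperature. Add no peptide. Unless the fish domain has been assigned, prepare ¹³C/¹⁵N material for that too.

Score each residue as Δδ = √[ΔδH² + (0.14 × ΔδN)²], however healthy the spectra look. Use the many peaks that hardly move as your baseline, and highlight anything about two standard deviations above it or missing altogether. Then view these residues on the model.

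If they cluster solely around the pocket, your hypothesis is on firmer ground. If they extend to the kinase-facing surface, the embryos cannot tell you which defect mattered. Try other replacements for the arginine and examine their spectra, or see whether phosphopeptide speeds up purified wild-type Fer.

Peaks also respond to the loss of a nearby charge, so test the contact functionally. Working on the SH2 side to avoid harming catalysis directly, put a large residue into a tight spot or flip a charge, along with its neighbours if needed. Make sure peptide affinity is retained, then measure activity. If you broke a predicted salt bridge, flip its kinase partner as well. Recovery would be strong evidence that the contact matters.

Should the glutamine mutant affect the interface, say that Fer needs an intact pocket that seems linked to that surface, and leave the requirement for a ligand open.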